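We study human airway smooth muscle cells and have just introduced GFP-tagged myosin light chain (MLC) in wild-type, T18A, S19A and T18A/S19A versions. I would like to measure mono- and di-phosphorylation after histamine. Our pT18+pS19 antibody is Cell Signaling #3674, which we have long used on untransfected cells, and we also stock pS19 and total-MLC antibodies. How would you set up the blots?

Your S19A construct still has threonine 18, and a phosphate there is enough for #3674 to recognize that mutant on a blot. Plan for bands from wild type and S19A, and none from T18A or T18A/S19A. Your experience with untransfected cells would not reveal this. Their singly phosphorylated MLC is mostly modified at S19, which probably explains why the antibody seems to need both sites.

Begin with a short histamine time course to choose a harvest time. Collect treated and untreated cells for each construct and for empty vector, then blot with your three antibodies. Anti-pS19 should recognize the wild-type and T18A fusions. The vector sample identifies native MLC, but that band makes a poor internal standard because overexpression can suppress it.

Next comes the most informative part, counting phosphates, which conventional SDS-PAGE cannot do. Cast 10% gels with 30 μM Phos-tag and 60 μM MnCl2 and load the same lysates. Before transferring, give the gels 30 minutes in transfer buffer plus 2 mM EDTA and 15 minutes in plain transfer buffer. Probe one replicate with each antibody. Use GFP-tagged wild type as your reference, checking that it resolves into unphosphorylated, mono-phosphorylated and di-phosphorylated forms from the bottom upward. Any #3674 signal from S19A should line up with the mono form, and neither phospho-antibody should detect the double mutant.

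Take your numbers from the total-MLC replicate, expressing each band as a fraction of all three added together.

If you later image the cells, validate that assay afresh. S19A stains very poorly with this antibody, so dark cells may still contain pT18. For functional work, choose the double mutant as your inactive control.

These expectations come from thrombin-treated pig endothelial cells. MLC kinase prefers S19, so if it dominates your histamine response, the S19A band could be weak or missing. Your total-MLC Phos-tag blot will show whether that mutant is phosphorylated at all.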